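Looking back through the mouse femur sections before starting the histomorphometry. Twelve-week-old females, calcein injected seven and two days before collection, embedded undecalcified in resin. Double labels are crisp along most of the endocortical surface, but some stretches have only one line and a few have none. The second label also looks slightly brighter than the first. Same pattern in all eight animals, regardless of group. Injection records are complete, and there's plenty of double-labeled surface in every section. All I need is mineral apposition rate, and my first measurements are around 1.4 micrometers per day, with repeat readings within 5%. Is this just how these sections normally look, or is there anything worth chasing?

That is how these sections normally look, and I'd go ahead with the measurements. A rate of 1.4 micrometers per day is plausible for the endocortical femur in twelve-week-old females, and repeatability within 5% is good.

Single labels appear where formation started or stopped between injections, and unlabeled stretches were resting or resorbing. A slightly brighter second label is also common, and doesn't matter when you are measuring spacing. With the same pattern in all eight animals and plenty of double label, there is nothing to chase.

A few conventions will keep the numbers comparable:

- Measure from the midpoint of one label to the midpoint of the other, perpendicular to the lines. This keeps the brighter label's apparent width from biasing the distance.
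- Divide by the five days between injections. Your current rate corresponds to a separation of about 7 micrometers, so use a calibrated 40x objective if you have one.
- Use only double-labeled surface, and don't enter single or unlabeled stretches as zeros.
- Sample at regular intervals along all the double label, since choosing the prettiest stretches tends to favor wide ones. Around 50 measurements across two or three sections per mouse is a reasonable target.
- Keep to the same anatomical level, because apposition varies along and around the shaft. Skip places where the cut is obviously oblique and the lines smear.
- Work blind to group, and average to one value per mouse for the statistics.

In the methods, state whether you applied an obliquity correction, which is usually omitted for true transverse cortical sections. Keep the slides in the dark and save images of the whole endocortical perimeter as you go. If a reviewer later asks for mineralizing surface or bone formation rate, you can get both from those images.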